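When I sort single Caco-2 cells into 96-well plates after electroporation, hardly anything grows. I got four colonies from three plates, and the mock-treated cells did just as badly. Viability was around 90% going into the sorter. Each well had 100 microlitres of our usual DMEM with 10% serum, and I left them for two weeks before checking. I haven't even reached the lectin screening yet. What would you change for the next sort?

My best bet is that your Caco-2 cells are struggling to grow alone, so I'd change the medium first. The equally poor mock argues against the edit being responsible. Sort into 150 to 200 microlitres of half fresh, half conditioned medium, with 20% final serum and non-essential amino acids. Collect the conditioned medium from healthy, subconfluent Caco-2 after 24 to 48 hours and pass it through a 0.22 micron filter. Adding 10 micromolar Y-27632 for the first three days may also help survival.

Sorting stress is the next suspect, since viability beforehand won't reveal it. Give the cells five to seven days after electroporation, unless you're selecting on a transient marker, and harvest at 50 to 70% confluence. Use a 100 or 130 micron nozzle at low pressure, exclude dead cells and doublets, and return each plate to the incubator promptly.

The droplets could also be missing the medium, or the wells drying down. Have the operator check alignment on a plate lid, including the corners, and fill the outer wells with PBS. Replace half the medium gently at day seven and weekly thereafter, allowing three to four weeks for slow clones. If you still have the old plates, look again.

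To separate these causes, run a parental pilot comparing sorting with hand dilution at one cell per well, each in the old and new medium. Include a few 100-cell wells, which also give you something to focus on, and inspect on days one and seven. Empty 100-cell wells suggest a delivery problem, better growth after hand dilution implicates the sorter, and attached singles that stall point to the medium.

If recovery stays poor, seed 200 to 500 cells per 10 cm dish and pick isolated colonies with cloning rings, recloning any that prove mixed. Freeze some edited pool first, and lectin-stain a sample about a week after electroporation so you know how many clones you'll need.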